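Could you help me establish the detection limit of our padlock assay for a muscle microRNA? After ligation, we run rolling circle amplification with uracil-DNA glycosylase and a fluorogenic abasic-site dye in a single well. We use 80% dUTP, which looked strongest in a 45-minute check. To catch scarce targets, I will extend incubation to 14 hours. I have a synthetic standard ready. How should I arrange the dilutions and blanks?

Reselect your dUTP fraction before calibrating, or you may sacrifice sensitivity. High fractions lead for only around 100 minutes, and those under roughly 2% finish brighter. Since that boundary may vary between assays, run a low standard for all 14 hours at 0, 0.5, 1, 2, 10 and 80%, holding dUTP plus dTTP constant. Keep the fraction with the largest final signal above the 0% well.

With that mix, run triplicate serial dilutions and ten target-free blanks. Estimate the limit as three blank standard deviations divided by the low-range calibration slope.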